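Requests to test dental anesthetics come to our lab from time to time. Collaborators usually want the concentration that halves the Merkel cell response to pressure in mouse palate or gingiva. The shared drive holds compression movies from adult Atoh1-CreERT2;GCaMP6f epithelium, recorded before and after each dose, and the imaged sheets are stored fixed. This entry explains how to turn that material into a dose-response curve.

The usual first move is to average all the fluorescent tissue and fit its response against dose. However, this driver can mark mostly non-Merkel oral cells that also react to pressure, so a tidy curve may describe their drug sensitivity instead.

1. Stain the stored sheets for GFP and keratin 8. In each region, divide double-positive area by GFP-positive area to learn how much label belongs to Merkel cells. Trust your own measurement, since evidence on this driver is sparse.
2. If much of the label lacks keratin 8, fit only responders matched individually to stained cells. The others support conclusions about labeled epithelium alone.
3. If matching fails, record again with VGLUT3-Cre;GCaMP6f, which is usually much more selective, and repeat the stain. Accept only clustered cells in gingiva, where scattered ones mostly lack the marker.
4. Measure single bodies 9–12 µm across, because larger outlines admit other cells. Subtract background and calculate (F − F0)/F0 from baseline F0.
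5. Divide each responder's peak by its predrug peak, so that each cell is its own control, and fit the curve.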